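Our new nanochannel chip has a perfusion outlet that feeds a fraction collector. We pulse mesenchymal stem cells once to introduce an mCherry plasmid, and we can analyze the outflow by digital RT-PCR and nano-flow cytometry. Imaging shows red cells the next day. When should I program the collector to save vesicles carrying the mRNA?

Most people would start at 16–24 hours, allowing time for export. Yet vesicle mRNA can peak with cellular mRNA near hour 8, precede maximal release near hour 12, and dwindle while expression and secretion stay strong.

Instead, save 4-hour fractions from the pulse through hour 32. Purify the vesicles, count particles, and quantify transcript after DNase treatment. Calculate cumulative copies and divide by cumulative particles, cutting off when particles keep accumulating but copies barely do. Try 0–16 hours initially, and let your fractions decide, since perfusion may alter the timing.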